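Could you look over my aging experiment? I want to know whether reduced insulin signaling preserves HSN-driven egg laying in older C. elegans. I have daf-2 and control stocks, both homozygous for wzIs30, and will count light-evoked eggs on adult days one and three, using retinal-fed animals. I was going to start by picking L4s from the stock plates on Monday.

Start with matings on Monday. Homozygous wzIs30 sometimes disturbs HSN development, and if your backgrounds differ in susceptibility, a developmental difference could pass for an effect on aging. I don't know whether daf-2 alters that risk.

Cross daf-2 males homozygous for wzIs30 to otherwise identical hermaphrodites lacking it, and do likewise for controls. Age only the YFP-positive daughters, which carry one copy, and repeat the crosses for each cohort. Examine HSN cell bodies, processes and vulval synapses in both genotypes at both ages before attributing any difference to signaling.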